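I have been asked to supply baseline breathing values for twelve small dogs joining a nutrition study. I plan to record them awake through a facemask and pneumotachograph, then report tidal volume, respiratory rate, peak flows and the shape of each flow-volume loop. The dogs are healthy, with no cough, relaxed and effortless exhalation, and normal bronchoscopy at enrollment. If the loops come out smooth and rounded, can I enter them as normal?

These dogs have airways that look normal on bronchoscopy, and they breathe out without pushing. That settles how much I need to ask of the loops.

The case in which a rounded loop would mislead me is a small dog with severe bronchomalacia, cough and expiratory effort. Such a dog exhales quickly and then trails off in a long stretch of low flow, which moves too little air to show well against volume. Its expiratory curve is neither scooped nor flattened. The pattern might come from abdominal effort combined with flow limitation, or simply from active expiration in respiratory disease. Neither applies to my dogs, which have no airway disease and no expiratory effort. Healthy dogs spend very little of expiration in such a tail.

So this is a routine job. I will calibrate a size-matched pneumotachograph, let each dog settle for several minutes in a snug mask with its head neutral, and average 5–10 repeatable, artifact-free breaths. I will report the planned measurements and enter the smooth, rounded loops as normal baselines.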